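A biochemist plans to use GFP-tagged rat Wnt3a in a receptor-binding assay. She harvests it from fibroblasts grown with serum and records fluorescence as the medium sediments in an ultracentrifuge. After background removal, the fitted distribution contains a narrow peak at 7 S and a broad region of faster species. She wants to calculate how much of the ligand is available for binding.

Fluorescence tracks tagged molecules, so area measures abundance. With afamin-bound area A at 7 S and faster area H, the assembled fraction is f = H/(A + H), roughly half or slightly more with intact afamin. Inactivating serum at 56 °C lowers A while H persists, so f rises. Therefore, establish the serum's treatment and compare f using unheated, heated, and heated plus afamin portions of one lot. Counting only A probably underestimates available ligand, because assemblies appear active and dissociable. That evidence is mainly from mouse Wnt3a, so check for a shift toward 6 S on co-culture with cells secreting Frizzled8's cysteine-rich domain.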